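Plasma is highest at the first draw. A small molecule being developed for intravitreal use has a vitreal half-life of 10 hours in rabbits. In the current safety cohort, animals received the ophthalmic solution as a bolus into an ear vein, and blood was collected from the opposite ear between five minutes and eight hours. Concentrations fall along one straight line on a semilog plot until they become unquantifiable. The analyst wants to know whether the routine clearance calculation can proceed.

Yes, it can. Extra care is needed when a dose starts in the vitreous, because drug may then pass through a slow intermediate stage and peak in plasma much later than expected. That behavior is not seen consistently across laboratories, so check for it with early and late draws in any cohort dosed in the eye.

These rabbits were dosed by vein. The whole dose entered the circulation at once, so the first sample should be highest, and the vitreal half-life has no place in the calculation.

Fit the usual one-compartment model, concentration = (dose/V)·exp(−k·t), where V is the distribution volume and k is the elimination rate constant. Use proportional weighting so that the low values contribute. The single straight decline gives no reason to include a peripheral compartment. Calculate clearance as k·V and the plasma half-life as 0.693/k.

Inspect the residuals for trends, and confirm that dose divided by total area under the curve gives a similar clearance. Report the estimates with their confidence intervals. No absorption or delay term is needed.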